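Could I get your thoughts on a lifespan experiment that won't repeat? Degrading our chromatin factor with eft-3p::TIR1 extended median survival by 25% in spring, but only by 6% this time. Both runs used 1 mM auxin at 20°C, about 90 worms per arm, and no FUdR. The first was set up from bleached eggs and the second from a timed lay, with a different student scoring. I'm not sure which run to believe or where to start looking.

I wouldn't believe either number yet. With 90 worms per arm, 25% versus 6% is more than I'd expect from sampling alone, but lifespan varies considerably between runs, and a real, smaller effect is quite plausible. Start by overlaying all four survival curves. If the spring controls died early, that run probably exaggerated the benefit. If the controls match and the auxin arm lost its advantage, suspect weaker depletion. Untreated N2 usually have a median of roughly 15 to 20 adult days at 20°C.

My first suspect is depletion, because IAA degrades with light and storage. Compare plate ages, stock batches and when exposure began, then check protein loss by fluorescence or western in young and older adults. If it's poor on fresh plates, thaw the spring strain and verify TIR1.

Next is scoring. Without FUdR, bagged and ruptured worms can shift the median considerably depending on whether they're counted as dead or censored. Reanalyze both runs with the same rules and the same day zero, and have both students independently score the same old plates. Synchronization comes third, although it moves up if the bleached eggs hatched without food, or if the mothers laid on auxin and so exposed the embryos earlier. Bleaching also removes contaminants that a timed lay carries over.

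For the repeat, use well-fed, clean stocks and one synchronization method, preferably a four-hour lay on plain plates, then start auxin at a fixed stage. Set up about 120 worms per arm, with the degron strain and the TIR1-only parent each on auxin and vehicle, since auxin itself can affect lifespan. Use plates under two weeks old, stored cold and dark, transfer daily during laying, and score blind every other day.

Do three independent replicates and report them alongside both earlier runs, comparing whole curves within each. If the effect stays small despite good depletion, test bleaching against a timed lay side by side before settling on the lower estimate.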